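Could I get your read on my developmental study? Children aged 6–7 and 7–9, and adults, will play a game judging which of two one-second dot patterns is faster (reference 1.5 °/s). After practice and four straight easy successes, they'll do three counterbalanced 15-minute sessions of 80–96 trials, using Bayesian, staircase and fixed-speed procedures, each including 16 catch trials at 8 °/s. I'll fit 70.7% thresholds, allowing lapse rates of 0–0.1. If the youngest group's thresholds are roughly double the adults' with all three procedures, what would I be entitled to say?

Between the dots and your threshold, a child must look, encode both speeds, compare them and respond. Trials lost to inattention become guesses, and since all three procedures share that loss, agreement alone doesn't exclude it. However, doubling a 70.7% threshold would take guessing on roughly 40% of trials, assuming a typical psychometric curve. That would produce about 20% errors on your 48 catch trials, which would be obvious. Ordinary error rates of around 5% would inflate thresholds by only roughly 10–15% even uncorrected, and your fit absorbs most of that. Just check that children aren't piling up at the 0.1 limit.

Information can also be lost in remembering and comparing speeds, even on attentive trials. Easy catch trials won't reveal this, so the threshold includes some decision noise as well as sensory noise. That limits claims about mechanism, but leaves the performance difference intact.

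Provided catch performance is good, you can say that 6–7-year-olds discriminate speed less finely than adults at 1.5 °/s, needing about twice the speed difference, consistently across procedures and beyond what lapses plausibly explain. That supports continued development of slow-speed discrimination, without locating the neural stage responsible.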